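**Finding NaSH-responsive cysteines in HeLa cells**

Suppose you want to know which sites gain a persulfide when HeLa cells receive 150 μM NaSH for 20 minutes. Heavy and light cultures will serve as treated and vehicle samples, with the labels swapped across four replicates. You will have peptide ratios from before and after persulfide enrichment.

The natural first move is to run all four replicates and expect plenty of hits. Yet in HEK293 cells, half an hour of 200 μM NaSH leaves almost no site measurably higher, whereas polysulfide lifts nearly every quantified site. The site-level response in HeLa is not established.

1. **Begin with a small run of vehicle, NaSH and Na₂S₄.** Findings vary between labs without a known cause, and sulfide salts increase overall persulfidation in several other cell types after 1 to 24 hours. Na₂S₄ tests whether your assay can see induction.
2. **Divide enriched ratios by the input's median ratio for peptides lacking cysteine.** Centering the eluate would hide a widespread gain.
3. **Judge by ratios.** Untreated cells already yield many putative persulfide peptides.
4. **If both donors are flat, check reagents, enrichment and normalization.** A failed control leaves NaSH untested.
5. **If only Na₂S₄ responds, vary NaSH dose and timing, or measure total persulfidation.** One flat condition doesn't show that HeLa cannot respond.
6. **Commit the four replicates once NaSH raises the signal.**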